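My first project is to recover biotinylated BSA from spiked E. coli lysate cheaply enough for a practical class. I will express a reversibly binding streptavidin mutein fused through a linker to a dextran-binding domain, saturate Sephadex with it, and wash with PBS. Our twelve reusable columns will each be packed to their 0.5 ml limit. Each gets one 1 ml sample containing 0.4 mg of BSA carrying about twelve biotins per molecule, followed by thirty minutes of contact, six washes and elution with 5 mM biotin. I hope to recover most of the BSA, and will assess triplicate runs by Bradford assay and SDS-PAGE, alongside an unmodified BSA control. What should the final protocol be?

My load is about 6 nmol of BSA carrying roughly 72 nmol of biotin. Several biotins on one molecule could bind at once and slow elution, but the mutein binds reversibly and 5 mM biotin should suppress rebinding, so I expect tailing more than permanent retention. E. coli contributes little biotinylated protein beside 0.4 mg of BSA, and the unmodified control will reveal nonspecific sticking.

Before any of that matters, can the bed hold what I am putting on it? At about one BSA per tetramer, I need 12 nmol of accessible fusion per ml of resin, well over a milligram per ml. Saturating the Sephadex only means that it will take no more, and says nothing about how much it took. A tetramer carrying four linkers and four anchoring domains is bulky, and Sephadex is made to exclude large molecules, so the coating may be sparse. I cannot calculate the capacity, but overload is a serious risk, and extra fusion or longer contact would not create sites.

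Since the columns cannot take more resin, the load has to give way. I will first apply the full 0.4 mg to one column in PBS, allow thirty minutes, and measure the flow-through, washes and eluate by Bradford assay. The class spike will be at most 80% of the amount recovered, even if that is far below 0.4 mg. The washes, elution, triplicates and control stay as planned.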